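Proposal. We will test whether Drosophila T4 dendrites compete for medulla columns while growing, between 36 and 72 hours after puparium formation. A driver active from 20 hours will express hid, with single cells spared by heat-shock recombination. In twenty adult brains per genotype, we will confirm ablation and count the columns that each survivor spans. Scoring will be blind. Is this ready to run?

Review. Not quite, because the manipulation is verified long after it needs to have worked. An intervention spreads through its targets over time, and those not yet affected can preserve normal function. Cardiac researchers meet this with a fibroblast activation reporter that is reliable late after injury but misses most activated cells early, probably through delayed fluorescence. Their "negative" sample then contains the very cells they meant to exclude.

Your supposedly solitary dendrites may likewise grow in company. Remaining neighbours probably still provide contact cues, so you risk underestimating competition or dismissing it.

Removal by hid can take days. With this onset, allow for roughly half the membrane signal remaining at 72 hours, even if adults show 95% loss. Please pilot a second driver starting near 0 hours, giving the heat shock after the cells emerge but before the driver activates. Coexpress membrane GFP, and quantify it relative to neuropil stain at 36, 54 and 72 hours against controls of each age. Check the layers and input targeting too. Then commit the twenty brains to the driver that best empties the growth window while preserving the tissue.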